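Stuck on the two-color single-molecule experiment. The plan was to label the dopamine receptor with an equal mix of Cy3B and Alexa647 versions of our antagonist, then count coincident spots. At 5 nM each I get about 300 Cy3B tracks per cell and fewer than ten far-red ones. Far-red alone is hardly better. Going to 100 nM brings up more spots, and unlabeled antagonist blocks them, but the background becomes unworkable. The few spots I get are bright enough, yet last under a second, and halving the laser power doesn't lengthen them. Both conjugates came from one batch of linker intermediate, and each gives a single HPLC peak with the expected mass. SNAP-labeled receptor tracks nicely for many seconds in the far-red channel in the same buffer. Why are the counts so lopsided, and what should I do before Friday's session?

My best bet is that Alexa647 has cost your antagonist much of its affinity. Blockable spots at higher concentration, with short lifetimes independent of laser power, point to specific binding with fast dissociation. The SNAP result largely clears the optics and buffer. A dye is at least as large as most antagonists and acts as part of the ligand, even on a solvent-exposed linker. Alexa647 is bulky and strongly negative, so a linker that suits Cy3B may not suit it.

Before Friday, I'd do the following:

- Check both stock concentrations by absorbance, since an error could worsen the imbalance, though it wouldn't shorten tracks.
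- Compare both conjugates with the parent in your usual binding assay, or titrate the Alexa647 version from 1 nM to a few µM against 5 nM Cy3B ligand. Weak competition would confirm lost affinity.
- Test Cy3B ligand on far-red SNAP-labeled receptor. This checks colocalization, but can't by itself demonstrate dimers, because one receptor can carry both colors.

If you're counting dimers, use two SNAP dyes on Friday. Start with about 1 µM total cell-impermeant substrate for 30 minutes, wash well, and adjust the ratio for similar counts. Add unlabeled antagonist if you need occupied receptors, and include a monomeric control for chance coincidence.

Longer term, try a longer linker or a different dye, such as the smaller Alexa488 if you have a green channel, or the less charged JF646 if you need far-red. Either could also weaken binding at your receptor, so measure affinity first. Raising the concentration won't rescue the current conjugate's short dwell time.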